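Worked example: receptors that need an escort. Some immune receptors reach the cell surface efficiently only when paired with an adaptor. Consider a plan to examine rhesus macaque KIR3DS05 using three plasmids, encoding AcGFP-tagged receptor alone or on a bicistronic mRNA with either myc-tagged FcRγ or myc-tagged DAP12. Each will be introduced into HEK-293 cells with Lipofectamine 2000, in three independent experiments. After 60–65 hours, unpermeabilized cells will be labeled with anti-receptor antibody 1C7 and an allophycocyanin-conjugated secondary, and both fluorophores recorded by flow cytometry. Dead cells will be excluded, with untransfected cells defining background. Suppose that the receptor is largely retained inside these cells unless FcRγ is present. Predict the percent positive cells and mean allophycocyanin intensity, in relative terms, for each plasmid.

I'll follow the receptor from plasmid to signal. First the DNA has to enter cells, and the larger bicistronic plasmids might be delivered or expressed less well. Could that mimic an adaptor effect? It would take a severalfold advantage for the FcRγ plasmid, yet the two adaptor constructs are nearly the same size, and any size penalty would favor the receptor alone. AcGFP also reports expression in each cell, so I can compare staining at matched green fluorescence. Delivery is unlikely to change the ranking.

Next, the receptor enters the endoplasmic reticulum, where it either pairs with an adaptor and leaves, or stays behind and is eventually degraded. The shared mRNA supplies the adaptor to the same cells, and HEK-293 cells have essentially no FcRγ of their own. Retained receptor can still glow green, but antibody cannot reach it in intact cells, and leaky dead cells are excluded. Heavy overexpression may let some unescorted receptor escape. That would raise the baseline, mostly in the brightest cells, but erasing the difference would contradict the premise that retention is substantial.

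I therefore expect receptor plus FcRγ to give clearly the highest percentage of allophycocyanin-positive cells and the highest mean intensity. Receptor alone and receptor plus DAP12 should be similarly low on both measures, at or somewhat above untransfected background. All three should contain plenty of AcGFP-positive cells, with surface staining rising steeply with green fluorescence only when FcRγ is present.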